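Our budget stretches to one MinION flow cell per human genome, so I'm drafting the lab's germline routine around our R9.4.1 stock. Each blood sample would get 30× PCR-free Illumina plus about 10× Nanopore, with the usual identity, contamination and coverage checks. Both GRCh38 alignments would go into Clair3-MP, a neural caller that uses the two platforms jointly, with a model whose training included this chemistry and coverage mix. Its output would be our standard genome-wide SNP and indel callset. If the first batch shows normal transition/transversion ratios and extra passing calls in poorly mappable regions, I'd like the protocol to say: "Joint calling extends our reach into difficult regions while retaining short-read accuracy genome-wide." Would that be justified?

I'm promising two things: more true variants in difficult regions, and no loss of accuracy elsewhere.

Sample swaps and contamination are covered by the usual checks. Both alignments use GRCh38, and the model has seen this chemistry and coverage mix, so model mismatch isn't my main concern.

The Nanopore reads are there to improve mapping, but they also contribute evidence wherever Illumina was already sufficient. R9.4.1 makes systematic indel errors, especially in homopolymers, and 10× gives me only about five reads per haplotype. PCR-free Illumina at 30× is already very good at most small indels, leaving little to gain there and something to lose. Training should teach the caller to discount the noisy evidence, but it doesn't guarantee parity with Illumina alone. Since the joint output becomes my entire callset, a slight loss across ordinary sequence could outweigh the gains in difficult regions.

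Would my first batch reveal that? The transition/transversion ratio contains no information about indels, and thousands of wrong SNPs would barely move it among millions. Extra passing calls in poorly mappable regions could be real, or could be differences between paralogues, and "passing" only reflects the caller's own confidence. I could see both hoped-for results with a less accurate callset.

I need a comparison against known genotypes. Public HG002 reads, matched to our chemistry and basecaller and downsampled to 30× and 10×, would cost no flow cell, provided that sample was held out of the model's training. Otherwise I'd use another reference genome that was.

The sentence isn't justified by those checks. Before adopting the routine, I'll benchmark joint against Illumina-only calling on that held-out sample, scoring SNP and indel precision and recall separately in ordinary sequence, homopolymers and poorly mappable regions. The protocol will use joint calls, and claim their accuracy, only where they match or beat Illumina alone.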